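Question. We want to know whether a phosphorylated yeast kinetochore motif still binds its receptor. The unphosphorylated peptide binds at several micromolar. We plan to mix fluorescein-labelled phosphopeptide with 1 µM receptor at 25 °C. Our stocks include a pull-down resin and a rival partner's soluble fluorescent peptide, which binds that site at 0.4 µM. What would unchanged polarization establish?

Model answer. The measured molecule carries a reporter as well as the modification under study. Reporters bring interactions of their own: a capture tag built into an RNA-binding probe can conceal its target, probably by sticking to other RNAs.

Here fluorescein might make the motif insoluble, as labelling sometimes does to peptides, and even a soluble tracer this weak would be mostly free. A flat result would establish little, and phosphorylation might wrongly be declared an off switch.

Use the rival peptide as tracer, because it binds the same site tightly and tolerates dye. Combine 0.1 µM of it with about 0.45 µM receptor. Titrate both forms of the motif unlabelled, to twenty times the unphosphorylated form's expected inhibition constant. Only if that control displaces the tracer does weaker displacement by the phosphopeptide show reduced binding.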